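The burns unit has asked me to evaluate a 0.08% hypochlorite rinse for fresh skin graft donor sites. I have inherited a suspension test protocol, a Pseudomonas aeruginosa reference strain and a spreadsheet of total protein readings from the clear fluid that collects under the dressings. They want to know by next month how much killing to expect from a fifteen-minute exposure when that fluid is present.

The natural first move is matching those protein readings with the albumin-erythrocyte load. But erythrocytes may quench too much chlorine, while low albumin alone can exaggerate killing by several logs. Composition matters most, so I need peptides resembling exudate's breakdown products.

I'll suspend the cells in broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L NaCl, pH 7.2), hold one volume with one of 3 g/L albumin for two minutes, then add eight of rinse. Validation is sparse, so I'll check against equally diluted donor-site fluid and make no promises about undiluted exudate.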